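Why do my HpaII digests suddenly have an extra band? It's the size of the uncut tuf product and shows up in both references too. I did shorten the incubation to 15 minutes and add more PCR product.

It's almost certainly incomplete digestion. You gave the enzyme more DNA and less time, and an uncut-sized band in both references fits that. Extra PCR mix also carries in salts that can inhibit HpaII.

Go back to your previous conditions, or digest 5 to 8 µL of product with 5 to 10 units in 20 to 30 µL at 37 °C for two to three hours. Fifteen minutes is only dependable with a rapid formulation within its DNA limit. Run undigested product alongside, and rescue any leftover digests with more enzyme and time.

If the band persists in the references, try fresh enzyme and buffer, then purify the product. Score the samples only once the references cut completely, because partial digests can mimic mixed infections.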